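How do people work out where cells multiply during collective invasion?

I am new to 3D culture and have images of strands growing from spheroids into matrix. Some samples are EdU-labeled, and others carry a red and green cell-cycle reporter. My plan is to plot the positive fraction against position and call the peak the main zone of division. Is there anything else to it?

Each image freezes cells partway through two processes, progressing around the cycle and exchanging places along the strand. These can be linked, with DNA synthesis concentrated at the rear and G2 cells edging forward. Divisions then fall ahead of your EdU peak, sometimes making the least labeled leaders the most frequent dividers. A two-color FUCCI reporter can look flat throughout because S and G2 share a color.

Count those phases separately at each rank from the tip, taking EdU as S and cytoplasmic cyclin B1 without phospho-histone H3 as G2. Then compute G2/S. It should be constant if cells hold their places and phase lengths are uniform, so higher values in front suggest drift.

For a second test, label for 15 to 120 minutes and fix without a chase. G2 cells lacking EdU finished replication earliest and should have advanced farthest.

Locate your division zone using the phospho-histone H3-positive fraction. Not every laboratory sees this displacement, so check your system by time-lapse, dividing the mitoses at each position by the cell-hours observed there.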